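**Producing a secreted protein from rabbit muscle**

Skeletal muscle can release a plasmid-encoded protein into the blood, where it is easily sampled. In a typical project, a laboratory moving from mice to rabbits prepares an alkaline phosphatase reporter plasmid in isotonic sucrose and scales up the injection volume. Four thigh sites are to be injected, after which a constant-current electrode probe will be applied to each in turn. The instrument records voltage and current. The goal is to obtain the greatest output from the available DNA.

Each site should be pulsed as soon as it is injected, before the next is touched. A nonionic carrier raises the field at constant current by lowering local conductance, but the surrounding tissue restores that conductance quickly, probably through ion entry and fluid dispersal. In mouse muscle, even a generous bolus loses its electrical advantage within about five minutes, and a minute's hesitation sacrifices roughly half the expression. Injecting all four sites first therefore risks wasting the carrier's benefit.

At each site, obtain the uninjected conductance from G = I/V. Ready the instrument with capacity for about double the baseline voltage. Inject, preferably through a needle carrying the electrodes, and pulse in the center of the bolus after the same minimal, recorded interval. The field is multiplied by approximately G_baseline/G_pulse. If conductance is not reduced, assume no enhancement and review timing, placement and leakage.

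The mouse time course has limited support and may not hold for rabbit tissue or larger volumes. Establish it by measuring conductance and local expression in separate muscles pulsed after zero, one and five minutes.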